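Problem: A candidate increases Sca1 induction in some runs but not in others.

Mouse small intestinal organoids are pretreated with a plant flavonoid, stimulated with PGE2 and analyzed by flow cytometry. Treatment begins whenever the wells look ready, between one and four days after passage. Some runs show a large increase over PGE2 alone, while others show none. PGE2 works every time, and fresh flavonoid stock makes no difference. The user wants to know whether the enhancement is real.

Likely cause: The failed runs may have started too late. YAP is spontaneously active for approximately 72 hours after plating and then subsides. A compound that extends this activity without initiating it can lose its whole effect by Day 3. PGE2 induces Sca1 at either age, so that control can pass in a culture that no longer responds to the enhancer.

Remedy: Sort existing runs by age at first dose, since pooling them could bury an early effect. Then fix the schedule as follows.

1. Stain untreated wells for nuclear YAP each day through Day 4, and plan to dose before the signal drops.
2. Counting plating as Day 0, add flavonoid or vehicle on Day 1, even if the fragments look immature. Keep the concentration unchanged, and use controls of identical age to account for passaging.
3. Set up parallel wells with 500 µM melatonin as a reference enhancer.
4. Replace the treatments on Day 2, with or without 500 nM PGE2. Reduce the PGE2 if it saturates the response.
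5. Collect on Day 3 and record the Sca1+ percentage of live cells.
6. Work out (combination − PGE2 alone) − (flavonoid alone − vehicle) for every biological replicate. Consistently positive values indicate a more than additive effect.
7. Verify with Clu expression and a direct death assay. Fewer buds can mean reversible quiescence.
8. Run Day 1 and Day 3 starts side by side with equal exposures, measuring active YAP and its targets as well. Enhancement only after the early start suggests that the flavonoid sustains existing activity.

Record late negatives with their dosing day, and state that they leave the early YAP-active period untested.

Limits: Support for this timing effect comes from one compound at a high concentration, and the mechanism is inferred. Direct YAP activators and compounds acting elsewhere may work late. Human, colonic or freshly reinjured cultures require a separate time course.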